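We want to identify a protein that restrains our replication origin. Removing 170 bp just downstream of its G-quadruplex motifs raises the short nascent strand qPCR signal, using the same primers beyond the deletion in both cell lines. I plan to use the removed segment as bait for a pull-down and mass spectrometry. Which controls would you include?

These readings arise from sampling one point on a peak of nascent strands, and your deletion moved that point 170 bp towards the motifs. Even with long strands, this alone could roughly double the signal, although evidence on the size is limited. Before hunting proteins, move the deletion line's amplicon 170 bp further downstream, so both midpoints lie equally far from the last required motif, within about 20 bp. Calibrate each pair on its line's genomic DNA and normalise to an endogenous origin. Proceed only if the increase persists at several matched distances in independent clones.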